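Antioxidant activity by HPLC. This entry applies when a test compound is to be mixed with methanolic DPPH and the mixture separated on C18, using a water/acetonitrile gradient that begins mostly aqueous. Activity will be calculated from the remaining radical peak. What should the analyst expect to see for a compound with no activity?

1. Inject fresh DPPH alone at working strength under both your gradient and isocratic 60% acetonitrile, keeping flow and volume equal. Even without an antioxidant, the peak may be small or absent. Water-rich, unbuffered gradients convert a variable amount of radical to DPPH-H, sometimes all of it at 1 mM.
2. Use no acetic acid in either eluent, because it degrades the radical.
3. Compare radical at 517 nm and DPPH-H at 330 nm. Less radical with more DPPH-H under the gradient identifies conversion. Loss without extra DPPH-H suggests adsorption, poor solubility or other products. Similar areas and ratios let you keep your concentration.
4. For conversion, run 0.5–2.5 mM DPPH under the gradient and locate the radical/DPPH-H ratio's plateau, since its position needs checking on each system. Exclude detector saturation, which can imitate one.
5. First try a final concentration on the plateau, such as 2.5 mM when it begins at 2 mM. Repeat step 1 to see whether that suffices.
6. Calculate inhibition against a same-gradient DPPH-only control, so both injections meet the same eluent.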